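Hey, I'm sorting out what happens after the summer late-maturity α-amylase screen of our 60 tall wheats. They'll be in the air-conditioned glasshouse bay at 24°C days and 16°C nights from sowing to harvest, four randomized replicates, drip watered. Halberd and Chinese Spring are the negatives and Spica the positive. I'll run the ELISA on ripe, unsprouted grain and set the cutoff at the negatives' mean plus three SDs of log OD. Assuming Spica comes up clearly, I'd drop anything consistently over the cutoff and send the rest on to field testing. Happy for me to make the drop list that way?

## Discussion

What could put a good line on this drop list? I think first of sprouting, because germination produces the same high-pI α-amylase. But the plants are under glass and drip watered, and the grain is unsprouted. That risk looks small.

Will the trait show without a cool shock? That would worry me in semidwarfs, where gibberellin insensitivity dampens expression. These wheats are tall. Susceptible tall lines such as Spica can express it without a shock. Could summer heat suppress it? It could in a hot glasshouse, but this bay is held at 24°C and 16°C throughout grain filling. I expect that to be mild enough. Spica will also show whether the conditions worked.

Do differences in flowering time matter? Not much here. Early and late lines meet the same temperatures at the sensitive stage. Four randomized replicates should spread out any position effects.

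Is the cutoff sound? Two negatives in four replicates give only a rough estimate of the SD. A very tight spread could let a clean sample creep over. Still, three SDs on a log scale is a reasonable margin, and a line has to exceed it consistently. I doubt noise alone would do that often.

What about susceptible lines that slip through? Some may express only under other conditions. But passing this screen just sends them to field testing, so nobody is certifying them as free of the defect. The lines being dropped will have repeatedly made excess enzyme in sound grain at ordinary temperatures. That is a fair reason to lose them.

So yes, I'm happy with this, and fairly confident. Provided Spica comes up clearly, make the drop list as you planned.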